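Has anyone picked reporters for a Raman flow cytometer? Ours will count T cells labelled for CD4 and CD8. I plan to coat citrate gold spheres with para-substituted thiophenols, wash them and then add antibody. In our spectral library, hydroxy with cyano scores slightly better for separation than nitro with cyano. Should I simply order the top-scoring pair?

Order nitro and cyano. Whatever instrument reads them, these particles rely on negative charge until the antibody arrives, and thiol binding removes charged citrate. Electron-withdrawing substituents limit the damage, so select for high Hammett σp first and spectral separation second. Nitro (0.78) and cyano (0.66) qualify. Hydroxy (−0.37) sounds water-friendly but is a donor, and it will probably drop your gold out of suspension. The cutoff is not firmly established, so spin and resuspend a small batch beside uncoated gold, checking that its red colour and peak absorbance match.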